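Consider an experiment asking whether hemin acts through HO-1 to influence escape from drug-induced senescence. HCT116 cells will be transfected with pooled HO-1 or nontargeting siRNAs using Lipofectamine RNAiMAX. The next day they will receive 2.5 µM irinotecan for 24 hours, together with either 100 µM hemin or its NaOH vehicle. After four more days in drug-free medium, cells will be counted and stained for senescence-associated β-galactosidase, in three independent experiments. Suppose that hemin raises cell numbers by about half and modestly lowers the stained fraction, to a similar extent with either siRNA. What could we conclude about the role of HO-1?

The tempting reading is that hemin works independently of HO-1, but that requires the siRNA to have kept HO-1 low while hemin was present. Hemin is both the enzyme's substrate and one of its strongest inducers, and 100 µM can raise expression by roughly tens of times. An siRNA removes a fraction of the message without stopping that induction. As a rough illustration, 85% knockdown against a thirtyfold induction still leaves four to five times the normal untreated level. If that is enough for the effect, both siRNA groups will respond alike even though HO-1 is responsible. These are ordinary values, and nothing in the plan measures what remains.

Timing adds to the problem. Hemin arrives only a day after transfection, when existing protein may not have cleared, and the readout comes on day six, when silencing may be fading in the dividing cells that drive the count. This is probably secondary to the induction, but it also favours a false negative.

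The readout itself is also open to another reading. More cells and a lower stained fraction could mean that hemin reduced the initial damage or arrest, since it was given together with irinotecan. A modest expansion of cells that never became senescent would produce both changes without any escape.

You could conclude that hemin increases cell numbers after irinotecan and that this siRNA treatment did not prevent it, but HO-1's role remains unresolved. Residual induced enzyme is too likely for you to claim independence. Measure HO-1 protein, and ideally activity, in all four groups at the end of treatment and during recovery, comparing the hemin-treated knockdown with the vehicle-treated nontargeting control. If HO-1 stays near or below that baseline and hemin still works, independence becomes credible. Otherwise, use HMOX1 knockout cells with re-expression, titrating hemin because they may tolerate it poorly. To test escape specifically, add hemin after arrest is established and track whether those cells resume dividing.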